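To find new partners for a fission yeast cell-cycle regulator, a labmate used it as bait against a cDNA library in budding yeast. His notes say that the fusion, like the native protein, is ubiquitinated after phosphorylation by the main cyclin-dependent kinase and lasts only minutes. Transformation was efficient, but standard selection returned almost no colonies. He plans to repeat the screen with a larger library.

More clones will not help if the proteasome keeps removing the bait, and blocking that kinase would halt division. He should protect the bait by casting the selective agar with 75 µM MG-132, 0.003% SDS and 0.5% DMSO. The SDS matters because yeast otherwise admits little drug. Library screening this way is not established, so he should first confirm bait accumulation by blotting, then grow a known partner and an empty prey for three days at 30°C, with and without inhibitor. If the drug plates distinguish them, he can rescreen and validate hits independently.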